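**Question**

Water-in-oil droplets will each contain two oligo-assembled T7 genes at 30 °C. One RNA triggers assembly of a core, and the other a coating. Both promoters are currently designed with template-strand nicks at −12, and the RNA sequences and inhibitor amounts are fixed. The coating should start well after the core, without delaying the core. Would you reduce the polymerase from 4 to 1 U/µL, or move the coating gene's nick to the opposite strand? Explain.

**Model answer**

One option alters a shared enzyme, and the other alters the physical continuity of a single recognition site. A shared change reaches every process that uses the enzyme. A local break can act selectively, because identical sites interrupted on different strands need not be used at the same rate.

Reducing polymerase would thus slow both genes and delay the core. Whether moving the nick helps is an empirical matter. In bulk solution at 30 °C, a T7 promoter with a template nick at −12 behaves much like an intact one, while a non-template nick approximately doubles RNA-driven response time. Reduced binding has been suggested but not demonstrated.

I would therefore move the nick. The coating gene gets a continuous template strand and a non-template strand split at −12. The core gene keeps its continuous non-template strand, and polymerase stays at 4 U/µL. Since encapsulation might alter the effect, I would record onset and half-response times for both coating designs in droplets, with intact and activator-free controls. The redesigned gene should respond later.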